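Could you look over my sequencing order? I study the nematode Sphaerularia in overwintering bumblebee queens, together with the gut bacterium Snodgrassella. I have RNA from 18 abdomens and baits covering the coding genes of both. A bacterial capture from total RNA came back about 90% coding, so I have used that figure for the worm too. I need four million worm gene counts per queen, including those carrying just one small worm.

That 90% may not transfer to the worm. Eukaryotic captures from total RNA can be crowded with multimapping rRNA, leaving just 20-30% of target-mapped reads countable, with your single-worm queens at the bottom.

Divide each extract. Capture Snodgrassella from total RNA and the worm from a poly(A)-selected library, where roughly 50% should count. Order 4 million / (worm-mapped fraction × coding fraction) reads, plus extra for duplicates.

Evidence across labs is mixed, so first measure both fractions in your lightest infection, keeping multimappers so that rRNA stays visible.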